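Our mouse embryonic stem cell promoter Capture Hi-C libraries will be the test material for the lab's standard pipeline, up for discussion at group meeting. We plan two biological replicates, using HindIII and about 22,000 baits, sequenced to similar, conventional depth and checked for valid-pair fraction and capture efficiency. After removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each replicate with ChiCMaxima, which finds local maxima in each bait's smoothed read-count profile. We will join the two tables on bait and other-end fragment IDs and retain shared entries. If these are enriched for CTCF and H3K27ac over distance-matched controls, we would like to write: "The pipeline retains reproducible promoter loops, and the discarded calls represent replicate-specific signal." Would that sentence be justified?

The library checks cover failed ligation and poor capture, and removing duplicates deals with PCR copies. Similar depth means neither replicate should lose calls simply through being sequenced less. That leaves me with what the join actually measures.

Matching on IDs works when the same feature gets the same identifier each time. That holds for baits, which are fixed by design. Does it hold for the other end? ChiCMaxima reports the summit of a smoothed profile, which is an estimated position. HindIII fragments average roughly 4 kb, a contact peak can span several, and counts per fragment are sparse at conventional depth. A few reads could therefore move the summit to a neighboring fragment. Both replicates would have detected the same loop, yet my join would discard both calls. I expect this to be common, though other labs' results on it are mixed and I haven't measured it here.

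Would the enrichment rescue the sentence? Distance matching removes an important confounder, so CTCF and H3K27ac enrichment would support the biological relevance of the retained set. But strong, sharp peaks could be enriched while many equally real loops were thrown away. It tells me nothing about the discarded calls.

Allowing for summit movement would recover some of those. Even then, a weak loop could pass the threshold in one library and narrowly miss in the other, so an unmatched call would not establish replicate-specific signal.

The sentence is not justified. I would replace the exact join with one-to-one matching of summits for the same bait within a distance tolerance, chosen from where nearest-summit distances between replicates stop showing an excess over a distance-matched random expectation. I would then describe retained loops as "called in both replicates within the stated tolerance" and the remainder as "called in only one replicate at this depth."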